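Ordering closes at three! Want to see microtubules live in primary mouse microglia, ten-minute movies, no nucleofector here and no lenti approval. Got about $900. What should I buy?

Buy the SiR-tubulin kit from Spirochrome (sold by Cytoskeleton in the US), which includes the efflux inhibitor verapamil. It's a far-red dye that you add to the medium, so it needs no transfection or virus. One kit should fit your budget, but check the price and stock, and make sure your microscope has a Cy5 or 640 nm channel.

Spend what's left on these, if you don't have them:

- Get #1.5 glass-bottom dishes or eight-well chambers, which use less dye.
- Add phenol red-free imaging medium, with HEPES if the stage has no CO2.
- Include anhydrous DMSO for making the 1 mM stock.

For the first attempt, I'd do this:

- Try 50, 100 and 300 nM in normal culture medium for four to six hours, and use the lowest concentration that shows clear filaments.
- Run each with and without 10 µM verapamil, since dye efflux can make labeling weak or patchy. Leave it out if you can, because it also blocks calcium channels.
- Image at 37 °C with a 60x or 100x oil objective, ideally on a spinning disk. Start with 100 to 200 ms exposures every two to five seconds at low power.
- At 100 nM or below, leave the dye in during imaging, as background is low and washing lets the signal fade.

The main catch is that SiR-tubulin is derived from a taxane and can stabilize microtubules. For growth and shrinkage measurements, stay at or below 100 nM, stain overnight if it's dim, and check that ends still grow and retract in the thin cell edges.

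It also won't give you EB3-style plus-end comets. If you need those, order a GFP plus-tip reporter in single-stranded AAV-DJ with a CBh promoter instead, checking price, lead time and AAV approval first. In neonatal microglia cultured in serum, 5 × 10^4 genomes per cell can give trackable comets within two days. Results vary between labs, so check labeling and Il1b in a pilot.

If SiR-tubulin is out of stock, order SPY650-tubulin or Thermo Fisher's Tubulin Tracker Deep Red. If you have no far-red channel, order SPY555-tubulin.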